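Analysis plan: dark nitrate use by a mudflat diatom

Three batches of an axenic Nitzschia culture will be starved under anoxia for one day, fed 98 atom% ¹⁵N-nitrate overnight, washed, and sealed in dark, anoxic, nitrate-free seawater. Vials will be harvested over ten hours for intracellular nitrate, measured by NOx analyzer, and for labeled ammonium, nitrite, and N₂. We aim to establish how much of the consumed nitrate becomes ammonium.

The analyzer counts both nitrogen isotopes, whereas labeled products reflect only the store's ¹⁵N share. Old nitrate can survive starvation and washing, leaving that share near one half. Assuming 98% would then halve our yields.

We will therefore measure labeling at time zero in at least three washed samples per batch. Freeze-thaw extracts will be analyzed for total nitrate and ¹⁵N-nitrate, both corrected for adhering water, to give f = ¹⁵N-nitrate / total nitrate.

Each product will be reported as follows, with the uncertainty in f propagated:

Yield = increase in excess ¹⁵N / (f × decrease in total stored nitrate).

For N₂, the numerator will be excess ²⁹N₂ plus twice excess ³⁰N₂. Leakage and assimilation will be considered only after the corrected yields are summed, since an uncorrected gap may simply be unlabeled product.

Because f must stay constant, we will verify that no external nitrate is taken up. We will also check that products rise as the store falls and that recovery does not significantly exceed 100%.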